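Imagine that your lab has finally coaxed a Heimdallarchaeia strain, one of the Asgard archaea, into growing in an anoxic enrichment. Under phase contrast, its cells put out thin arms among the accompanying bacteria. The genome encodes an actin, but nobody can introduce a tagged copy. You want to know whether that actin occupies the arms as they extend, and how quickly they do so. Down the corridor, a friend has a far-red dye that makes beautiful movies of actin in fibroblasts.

A fluorescence movie arises only when a dye enters the cell and binds its target. Asgard actin is divergent, so success in fibroblasts predicts little. In Lokiarchaeum, FastAct_X and SiR-actin barely stain, yet their relative, the original SPY650-FastAct, lights up bodies and moving protrusions. Binding affinity may explain this, although uptake has not been ruled out.

So begin with the original. Add it at 1:1,000 to a dense culture, seal it anaerobically over uncoated glass, and wait at least three hours. Then film under anoxic gas with 640 nm light, taking a frame every 10–30 seconds. The bacteria should stay dark, as should undyed cells.

Now, can you read speed from that movie? You would be measuring a slowed cell, because this dye roughly halves protrusion growth in Lokiarchaeum. Let fluorescence tell you where actin is, and get length change over time from phase contrast movies of unstained cells.

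Remember that this guidance comes from one species. For your strain, try alternatives alongside, and settle on the lowest concentration that reveals arms still in motion.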